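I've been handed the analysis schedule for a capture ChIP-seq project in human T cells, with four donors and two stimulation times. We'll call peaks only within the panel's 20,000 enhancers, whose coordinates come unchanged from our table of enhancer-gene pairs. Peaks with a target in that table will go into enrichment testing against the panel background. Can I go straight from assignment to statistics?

Requiring a database match gives me pause, because a reference with gaps strips out valid measurements. With genome-wide peaks, that weakens enrichment enough to cancel the benefit of links, unless unlinked distal peaks are passed to their nearest gene.

That loss requires some peaks to lack an entry. Ours can only be called inside enhancers taken from the pair table itself, so each has a target by construction. A nearest-gene rule would have nothing to act on, and the panel background already matches what we can detect. I'll assign from the table as planned and schedule the statistics directly afterwards.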